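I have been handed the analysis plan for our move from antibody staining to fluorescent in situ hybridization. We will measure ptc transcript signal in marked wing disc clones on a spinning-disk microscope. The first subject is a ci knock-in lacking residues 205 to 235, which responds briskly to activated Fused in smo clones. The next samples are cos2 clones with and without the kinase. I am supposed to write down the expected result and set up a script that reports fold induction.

Residues 205 to 235 include S218, so this allele has lost a Fu site, and the next samples have no Cos2. Counting transcripts will not change what that combination does. Intact Ci should rise strongly with Fu in those clones, but I expect this deletion to fall or at best stay level. Its brisk response with Cos2 does not change my prediction, since Cos2 probably helps Fu work through an incomplete set of sites. A script that looks only for induction would miss the likely result.

Here is what I need to do.

1. I will finish mapping the allele against all reported sites, including S286/T294, S1230 and S1382, and record losses as well as survivors.
2. I will make the knock-in the only Ci source and run dose-matched wild type in every background.
3. I will measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The cos2 baseline may already be near the ceiling.
4. I will compare smo clones and smo cos2 clones, each with and without activated Fu. Activity will be clone ptc signal divided by anterior-posterior border signal in wild-type discs hybridized alongside. The script will report activity with Fu minus activity without it, using a two-sided test.
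5. I will compare the variant's border with and without Fu kinase activity before describing it as unresponsive.

Wild-type Ci must rise in the cos2 clones, or I cannot tell that the kinase worked there. I also want full-length Ci staining to separate abundance from activity, and anterior Engrailed, which reveals strong signaling and can repress ci transcription.

The reversal rests on limited work with membrane-tethered Fu, and its cause is unknown. My deletion also removes more than one serine, so I will request a point mutant. I will not carry the prediction over to normal border signaling.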